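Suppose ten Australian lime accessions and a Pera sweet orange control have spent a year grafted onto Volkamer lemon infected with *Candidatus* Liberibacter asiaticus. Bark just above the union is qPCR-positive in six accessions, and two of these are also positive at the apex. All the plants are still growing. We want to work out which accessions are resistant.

Rootstock and scion share phloem, so bacteria can enter a scion without multiplying there. Because qPCR also detects dead cells, even a strong apical signal need not mean susceptibility. All six accessions therefore remain unresolved, and each further test follows from what a susceptible host should do.

It must first be challenged, so confirm rootstock infection, starting with a cutoff of Ct 34.

It should develop infected leaves, so assay midribs and flush separately from stems, ideally for two years.

Its wood should transmit, so graft two 3–5 cm apical pieces onto healthy sweet orange. Tip-prune recipients at three months and assay their leaves at 12 and 24 months.

Its regrowth should draw bacteria upward and become infected, so finish by cutting to 5 cm above the union and sampling new leaves after 30 days.

Reproducible leaf infection or transmission like Pera's warrants rejection. Negative results throughout, with Pera positive, support apparent resistance. Evidence for this approach covers few genotypes, so keep checking for low-level infection.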